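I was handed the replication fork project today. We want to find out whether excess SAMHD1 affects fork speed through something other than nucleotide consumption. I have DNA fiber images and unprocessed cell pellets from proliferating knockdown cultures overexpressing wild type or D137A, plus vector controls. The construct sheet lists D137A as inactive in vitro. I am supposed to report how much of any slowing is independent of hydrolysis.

My first thought is to call any slowing by D137A independent of hydrolysis. But what does that mutation actually break? It hits the allosteric site, leaving the catalytic machinery in place. Overexpressed in cells, it can pull dNTPs partway toward wild-type levels. I could therefore mistake ordinary nucleotide shortage for a new function.

The essential addition is a catalytic mutant, D207N, expressed as strongly as the others. Its fibers are the ones I should compare with vector to answer this question.

I will extract the pellets now, since published results are mixed and I need to know what happens in our cells. Then I will repeat with all four constructs in independent transfections. For each nucleotide, I will compute R = (vector − mutant) / (vector − wild type) and its uncertainty. I expect D207N near zero and D137A somewhere between zero and one, and I will check that order with another assay.

I cannot use R as a fraction of enzyme rate to correct the old fiber data, because pools also reflect synthesis and consumption. The report needs the new control.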